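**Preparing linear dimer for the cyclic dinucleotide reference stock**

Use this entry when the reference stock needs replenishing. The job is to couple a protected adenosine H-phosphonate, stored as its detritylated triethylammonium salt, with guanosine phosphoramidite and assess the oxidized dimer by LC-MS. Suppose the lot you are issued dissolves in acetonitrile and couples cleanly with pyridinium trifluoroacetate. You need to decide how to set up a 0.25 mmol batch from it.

Use the ordinary activated coupling. A related building block, the detritylated triethylammonium salt of 7-iodo-7-deazaadenosine H-phosphonate, dissolves and couples poorly in acetonitrile even with extra activator. It needs dichloroacetic acid and pyridine beforehand, and that is also the default for similar acid-tolerant salts whose behavior is unknown. Your lot already couples cleanly with a standard activator, so the treatment has nothing to correct.

1. Co-evaporate 0.25 mmol of the salt three times with anhydrous acetonitrile, then keep it under argon. Water competes with the nucleoside hydroxyl for activated amidite.
2. Dry 1.3 equivalents of guanosine phosphoramidite separately and dissolve it in anhydrous acetonitrile. The modest excess covers losses to traces of moisture.
3. Dissolve the H-phosphonate in anhydrous acetonitrile with the charge of dry pyridinium trifluoroacetate normally used for this lot. The amidite needs a weak acid to activate it, so this reagent must be included.
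4. Add the amidite solution and stir at room temperature, keeping to the lot's usual concentration and reaction time. Those conditions give clean coupling, and holding them constant keeps reference batches comparable.
5. Add 3 equivalents of tert-butyl hydroperoxide and stir for 30 minutes. This converts the fragile phosphite triester linkage to the more stable phosphate triester while leaving the H-phosphonate available for ring closure.
6. Dilute an aliquot for LC-MS and file the trace with the lot number. This documents the identity of the intermediate for the batch record.
7. Quench the remaining peroxide by the standard procedure so that it is not concentrated with the product, then proceed to detritylation of the dimer and cyclization in pyridine.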